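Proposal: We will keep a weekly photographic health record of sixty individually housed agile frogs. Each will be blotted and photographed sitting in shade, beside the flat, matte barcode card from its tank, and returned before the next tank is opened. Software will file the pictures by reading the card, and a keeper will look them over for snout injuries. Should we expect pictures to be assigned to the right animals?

Review: Swapping frogs between tanks would be the usual fear, but only one is ever out at a time.

Automatic identification from pictures of dry, seated frogs does resemble a troublesome arrangement. When software recognises an uneven, flexible surface by its pattern, highlights and shadows can pass for markings, and changes in posture hide real ones. That is why frogs identified by their skin are best held underwater with their legs drawn back.

For that error to arise, however, the skin has to supply the identity. Your software takes it from a printed card, which has no bumps, gloss or limbs, and nothing about the frog's appearance enters the decision. Expect correct filing wherever the barcode is legible, and photograph the frogs sitting, as proposed.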